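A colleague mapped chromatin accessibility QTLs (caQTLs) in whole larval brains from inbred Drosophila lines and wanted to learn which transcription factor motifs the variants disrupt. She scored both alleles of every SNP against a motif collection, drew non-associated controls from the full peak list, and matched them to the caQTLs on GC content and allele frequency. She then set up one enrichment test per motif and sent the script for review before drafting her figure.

The script is suitable for finding factors that work throughout the brain, and she should keep it for that. However, the brain includes neuroblasts, glia and many kinds of neurons. A glial factor can account for only a sliver of the caQTLs, while its motif also turns up by chance in peaks where it has no function. Combining everything can bury its enrichment, however carefully the controls are matched. I recommend adding the following analysis.

1. Obtain single-cell ATAC data from brains at the same larval stage. They serve only to define regions, so her own lines are unnecessary.
2. Fit a topic model, which handles the gradual passage from neuroblast to neuron. Threshold the region probabilities to make sets, and verify that each is open in the appropriate cells. Remove topics reflecting batch, and hold widely open regions in separate sets.
3. Intersect both the caQTLs and the tested, non-associated SNPs with each set. This is the essential change. Reusing her brain-wide controls against glial caQTLs would reward motifs merely for being common in glial enhancers.
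4. Subtract the less accessible allele's motif score from the more accessible allele's score. Treat an absolute difference over 2 as an alteration, and vary this cutoff to suit her scoring scale.
5. Apply Fisher's exact test to altered and unaltered counts in caQTLs and controls. Adjust over all motif and set pairs, and collapse similar motifs. Avoid a steep minimum count, as a few dozen caQTLs may carry a true signal.
6. Total the signed differences over each set's caQTLs. A positive total ties the motif to opening, and a negative one ties it to closing.
7. For each hit, gather every caQTL altering it and ask whether those regions are preferentially open in cells expressing a plausible factor.

She should expect weaker p-values for restricted factors than for global ones. The advantage over a matched test like hers has not been established, so she should show both analyses. Neither can recover caQTLs missed in bulk, and neither proves causality or binding without further experiments.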